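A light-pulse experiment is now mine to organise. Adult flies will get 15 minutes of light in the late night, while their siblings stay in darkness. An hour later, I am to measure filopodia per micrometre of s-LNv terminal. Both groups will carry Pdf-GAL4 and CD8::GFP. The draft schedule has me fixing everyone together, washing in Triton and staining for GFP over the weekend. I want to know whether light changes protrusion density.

The weekend staining is the weak point. Terminals treated that way can keep their overall shape yet show substantially fewer filopodia than unfixed ones, probably as a result of the processing. Treating both groups alike would not tell me what happened to the protrusions I could no longer see.

CD8::GFP is the right sort of label, and I will not swap it for a cytoplasmic one, which can leave filopodia undetected even in live tissue. I will dissect into saline, mount without fixing and capture native GFP right away. That means staggering the pulses so that each fly reaches the bench at its one-hour mark, alternating pulsed and dark animals, and holding the dissection-to-image time constant.

First comes a pilot in which I image the same terminals fresh, after paraformaldehyde, and after Triton and antibodies, then score coded files. Unfixed brains will sit in saline for equivalent times. The series will show where counts drop and whether they creep upward in saline.

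I am rewriting the schedule around one fresh brain at a time.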